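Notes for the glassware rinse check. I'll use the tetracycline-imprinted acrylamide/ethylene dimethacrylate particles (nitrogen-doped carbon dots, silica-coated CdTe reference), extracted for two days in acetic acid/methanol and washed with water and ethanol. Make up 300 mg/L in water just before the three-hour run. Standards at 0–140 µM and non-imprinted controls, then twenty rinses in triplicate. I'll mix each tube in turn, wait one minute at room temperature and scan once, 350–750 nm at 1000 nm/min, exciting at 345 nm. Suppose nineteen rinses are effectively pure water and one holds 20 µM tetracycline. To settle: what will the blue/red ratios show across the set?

Tetracycline captured by the imprinted sites should quench the blue carbon dots, while the red CdTe emission stays roughly constant behind its silica. More tetracycline therefore means a lower blue/red ratio.

Since the standards come first, could drift over three hours make late rinses look contaminated, or hide the positive? One colour would have to change relative to the other by an amount approaching the 20 µM response. Each scan covers 400 nm at 1000 nm/min, so each portion gets only 24 seconds of excitation. That should cause little bleaching, and the exposure is identical for standards and rinses, with no accumulation from tube to tube. Only the stock ages. It is freshly made, carbon dots and cross-linked polymer are stable in water, and the CdTe is protected by silica. Three hours in water is also mild beside two days of acid/methanol extraction and washing, which should already have removed loosely held material. Drift is unlikely to matter here.

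The nineteen clean rinses will cluster around the zero standard, within replicate scatter and with no appreciable trend in run order. The contaminated rinse will show weaker blue emission, essentially unchanged red and a lower ratio in all three replicates, reading about 20 µM on the calibration wherever it falls in the run.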